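Dear student,

Past a certain point, driving a process harder can reduce what you get from it. When ketones in river organic matter are chemically tagged for mass spectrometry, increasing the reagents first improves tagging and then suppresses it. The reason remains unknown, so the dose has to be found by trial.

Similarly, bacteria can deliver an editing plasmid by mating, but a crowd of donors engages each recipient repeatedly and may kill it, leaving fewer edited cells. The mechanisms needn't be related for both to punish excess. Now consider your proposal.

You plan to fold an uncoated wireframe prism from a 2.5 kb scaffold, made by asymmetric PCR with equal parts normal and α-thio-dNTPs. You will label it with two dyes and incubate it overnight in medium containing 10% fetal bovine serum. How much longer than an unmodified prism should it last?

You too have picked a heavy dose with nothing intermediate beside it, so the side effects could outweigh the gain. Your thio nucleotides resemble the donors, and correctly folded prisms the surviving recipients. I suspect you'll see little benefit and wrongly abandon the chemistry.

Your prism and serum may behave differently, but smaller wireframes in mouse serum survive best at 15–20%, which roughly doubles the ten-hour intact fraction. Their folding falters at 35% and is poor at 50%, while PCR keeps working, and surplus staples don't visibly help. Try 0, 10, 15, 20 and 35% in one serum lot, and let microscopy and survival decide.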